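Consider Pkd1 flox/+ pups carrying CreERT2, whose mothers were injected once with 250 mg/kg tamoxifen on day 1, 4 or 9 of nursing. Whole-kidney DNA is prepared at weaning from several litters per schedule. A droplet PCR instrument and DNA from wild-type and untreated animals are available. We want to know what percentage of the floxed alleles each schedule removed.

Let f be the deleted fraction of floxed alleles. It depends on drug delivery, Cre activity and access to the locus, any of which might change with age, so body weight alone cannot supply it. Measured values can slide from tens of percent to about 1% after the first week. That pattern is thinly documented, and f must be found at Pkd1 for each day.

First, take N diploid genomes. An amplicon outside the floxed region has 2N templates. An amplicon inside has N(2 − f), provided excised DNA disappears. Measure both in one reaction, at about 100 ng per 25 µL. Dividing their inside/outside ratio R by the wild-type ratio R0 gives R/R0 = 1 − f/2, so percent deletion is 200 × (1 − R/R0).

Second, propagate the noise. If undeleted controls have a ratio standard deviation of 0.025, deletion is uncertain by about five percentage points. Yet f = 0.01 shifts the ratio by only 0.005, so day 9 may be indistinguishable from zero.

Third, allow a fraction c of deleted alleles to be matched by surviving excised circles. The inside count becomes N(2 − f + cf), and the formula recovers only f(1 − c). Even an upper bound from this ratio therefore assumes c = 0. The value of c is unknown and could vary with induction age.

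Fourth, count the recombined chromosomal junction, which occurs once per deleted allele regardless of circles. Its copy number is J = Nf, so percent deletion is 200 × J divided by the outside copy number. Calibrate this on known mixtures, check it with early-induced and untreated samples, and apply it at all three ages.

Finally, size the run. With N near 17,000 per 100 ng, 1% deletion supplies about 170 junctions, not all of which are read. Relative counting error is about 1/√n for n positives, so merge wells until n reaches 100 for 10% error.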